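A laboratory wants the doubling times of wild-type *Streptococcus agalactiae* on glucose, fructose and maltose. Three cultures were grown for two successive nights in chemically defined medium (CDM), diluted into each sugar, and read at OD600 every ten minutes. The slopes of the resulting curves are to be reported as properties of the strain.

A growth curve sums all the genotypes in a well. If a mutant gains s extra doublings per wild-type doubling, its ratio to wild type after g generations is R = R0 × 2^(sg).

CDM can make s positive for mutants of *fabT*, which encodes the fatty acid synthesis repressor. They can reach a fifth of the population or more within one to three overnights, so these slopes may overstate wild-type growth.

The term you control is g, which is log2(final OD/starting OD) summed over CDM steps. Therefore, repeat the experiment with precultures in Todd Hewitt broth, where this selection is not known to occur. Harvest near OD600 0.4, wash twice in sugar-free CDM, and inoculate at 0.05. Reaching 0.8 then takes only four generations. Skip the first one or two doublings and fit the linear region of log OD.

Because g is still above zero, Sanger sequence *fabT* from whole inoculum and endpoint populations. Variants below about 15–20% can escape detection. Evidence for this selection is limited to one strain background and recipe, so yours may differ.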